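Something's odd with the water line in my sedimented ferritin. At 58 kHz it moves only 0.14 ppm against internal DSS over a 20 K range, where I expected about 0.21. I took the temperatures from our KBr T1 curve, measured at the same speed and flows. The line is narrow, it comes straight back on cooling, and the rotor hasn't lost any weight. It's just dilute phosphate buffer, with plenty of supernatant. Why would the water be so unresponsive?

My best bet is that the water is right and the sample really changed by only 13 to 14 K. Free water in dilute buffer is a dependable thermometer, and your observations argue against drying.

- The KBr curve probably has the wrong slope. T1 changes by only about 0.5% per kelvin here, and under MAS it can overstate a span by this much even while tracking the set points. That may not hold in every probe, so check yours against the 79Br shift, which should move 0.50 ppm for 20 K but only about 0.34 ppm if the water is right. Remeasure T1 alongside it, with full recovery and a floating inversion efficiency.
- The DSS may be moving, because it can bind to proteins in a temperature-dependent way. Look for broadening, and compare it with another sharp small-molecule signal.
- If the ferritin is iron-loaded, exchange with water at the core could add a temperature-dependent shift, though your narrow line makes that less likely. Apoferritin is the control.

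The quickest way to separate these is to run just buffer and DSS at the same set points, speed and flows, allowing ten minutes to settle. If that also moves 0.14 ppm, the KBr curve doesn't describe your sample, so I'd use the water temperatures and redo any slopes or activation energies based on T1. If it moves 0.21 ppm, the ferritin sample is responsible, so use the buffer run as your calibration.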